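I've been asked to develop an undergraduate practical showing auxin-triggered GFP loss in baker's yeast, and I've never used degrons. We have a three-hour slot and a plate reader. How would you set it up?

I'd give students ready-grown cultures and have them follow fluorescence for 90 minutes after adding auxin. You need a strain expressing both GFP fused to an auxin-inducible degron (AID) and the plant protein OsTIR1, which sends the fusion for destruction when auxin is present. Request an established strain from a yeast lab, or plasmids from Addgene. Choose a bright reporter and constitutive TIR1, since weak GFP disappears into yeast autofluorescence. Ask for plain OsTIR1, as the version fused to Skp1 can take two to three hours to clear GFP in baker's yeast.

Grow the cells overnight at 30 °C so that they reach an OD600 of about 0.5 for the class. Use synthetic complete medium, ideally without riboflavin and folic acid, because YPD fluoresces strongly. For wild-type OsTIR1, I'd use the auxin NAA, which is more light-stable than IAA. Its potassium salt dissolves in water, making a 100 mM stock easy. If your strain has OsTIR1(F74G), use 1 to 5 µM 5-Ph-IAA instead.

Each group can test 0, 0.01, 0.1 and 1 mM NAA in duplicate, with 200 µL per well in a black, clear-bottomed plate. Include a reporter strain lacking TIR1 to show that loss requires it, a GFP-free strain for background, and medium blanks, each with and without auxin. With one reader, have the groups share a plate.

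Allow 40 minutes for the introduction and pipetting, then take a baseline and add auxin with a multichannel pipette. Read GFP (about 485 nm excitation and 520 nm emission) and OD600 every five minutes at 30 °C, shaking between reads. Fix the gain so that untreated cells sit around half scale. Students can then subtract blanks, divide fluorescence by OD, subtract the GFP-free value and plot the percentage of untreated signal to estimate a half-life. Expect a clear fall within an hour.

Rehearse it once, aiming for a starting signal at least five times the GFP-free control, and keep those data as a backup. If the signal is marginal, concentrate the cells or compare treated and untreated samples under a fluorescence microscope.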